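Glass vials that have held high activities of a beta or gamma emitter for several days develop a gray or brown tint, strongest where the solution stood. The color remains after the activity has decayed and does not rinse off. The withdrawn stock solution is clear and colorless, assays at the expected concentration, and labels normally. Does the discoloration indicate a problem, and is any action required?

No, this is ordinary radiation darkening of glass, and no corrective action is needed. A clear, colorless stock that assays correctly and labels normally can be used as usual within its expiry.

Ionizing radiation frees electrons in the glass, and these electrons and the holes they leave become trapped at defects and impurities, forming color centers that absorb visible light. The tint is strongest where the solution stood because that glass received the highest dose, particularly from short-range beta particles. It lies within the glass, so it cannot be rinsed off, and the trapped charges persist long after the activity has gone. It may fade slowly, or faster with heat, but there is no reason to remove it. The glass has not been made radioactive, and it is not meaningfully weakened at these doses.

Let the empty vials decay, then survey and dispose of them by your normal route, going by the meter because color says nothing about the activity remaining. If the tint makes visual inspection difficult, inspect the withdrawn solution behind shielding. A line in your procedure describing the darkening as expected will keep a colleague from discarding good stock.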